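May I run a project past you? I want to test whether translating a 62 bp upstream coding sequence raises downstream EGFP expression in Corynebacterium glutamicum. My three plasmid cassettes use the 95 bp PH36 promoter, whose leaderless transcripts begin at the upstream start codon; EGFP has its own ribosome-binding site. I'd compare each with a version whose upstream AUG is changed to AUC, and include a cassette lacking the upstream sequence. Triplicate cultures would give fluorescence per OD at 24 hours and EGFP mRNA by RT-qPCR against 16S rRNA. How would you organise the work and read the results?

I'd organise this as three matched AUG/AUC pairs, and take a consistent fall in fluorescence with AUC as evidence that upstream translation raises EGFP expression. The cassette without the upstream sequence is a useful benchmark, but the pairs are the real test because they differ by only one base.

My first thought is that your start codon is also the transcription start, so could the mutation just weaken the promoter? You keep the initiating A and the whole −10 region and change only position +3, so a large transcriptional effect is unlikely. Leaderless initiation, by contrast, depends strongly on the start codon, and AUC should largely abolish it. I'm comfortable with that mutation.

I'd sequence all seven constructs, then grow three independent colonies of each together, with an empty-vector strain for background. Take fluorescence, OD and RNA from the same cultures at 24 hours. Treat the RNA with DNase, include no-RT controls, and dilute the cDNA for the abundant 16S target.

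Then calculate AUG/AUC ratios for fluorescence and mRNA. Higher fluorescence with similar mRNA points to more translation per transcript, as expected from coupling. If both rise but fluorescence rises further, you probably have coupling plus ribosomal protection of the message. If they rise equally, the gain is mainly in transcript abundance, and a rifampicin chase would test for stabilisation. If a pair matches, upstream translation adds little in that cassette.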